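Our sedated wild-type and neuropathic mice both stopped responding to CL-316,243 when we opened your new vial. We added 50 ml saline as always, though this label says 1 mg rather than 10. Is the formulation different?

The likely cause is a tenfold lower dose, and nothing you describe suggests a different formulation. Adding 50 ml to 1 mg gives 0.02 mg/ml, whereas your 10 mg vials gave 0.2 mg/ml. If you normally give 1 mg/kg, these mice received 0.1 mg/kg, which fits both groups changing together.

Dissolve a fresh 1 mg vial in 5 ml of sterile saline and inject your usual volume. Freeze single-use aliquots at −20°C, labeled with the concentration. Don't give ten times as much of the dilute solution, since that is too much fluid for a mouse. Record the affected runs as underdosed, and allow about a week before retesting any recovered animals.

Try the corrected solution in two wild-type mice first, because even 0.1 mg/kg often produces some response, and completely flat traces could mean a second problem. Oxygen consumption or interscapular temperature should rise within about 30 minutes. If it doesn't, check your recording equipment, the animals' body temperature and any change in sedation, particularly to isoflurane, which suppresses brown fat thermogenesis. If those are in order, compare against any remaining old stock and send us the lot number and a photo of the label so that we can investigate. Send those too if you ordered 10 mg, as you may have received the wrong size.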